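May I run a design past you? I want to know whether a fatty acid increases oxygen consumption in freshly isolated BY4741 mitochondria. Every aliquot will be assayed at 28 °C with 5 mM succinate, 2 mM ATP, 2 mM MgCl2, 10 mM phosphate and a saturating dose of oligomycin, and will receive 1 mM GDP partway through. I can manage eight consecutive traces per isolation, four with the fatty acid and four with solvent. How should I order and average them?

Use a normal balanced order and include all eight traces. The first trace from fresh yeast mitochondria needs separate handling when GDP is stimulating respiration, because that stimulation is much larger in the opening run than afterward. It depends on ADP, made by nucleoside diphosphate kinase, driving phosphorylation. Your oligomycin blocks phosphorylation in every aliquot, so in this high-phosphate medium there is no GDP stimulation to set aside.

Arrange the runs as four pairs, with solvent leading in two and the fatty acid leading in the other two. Match the solvent volume, protein amount and incubation time throughout. Wash the chamber thoroughly between runs, since fatty acids cling to surfaces.

Read each steady slope over the same interval after GDP, and express it per milligram of protein. Average the four technical replicates in each condition, counting the day's first trace like any other. That gives you one treated-minus-solvent difference per isolation. Repeat with independent isolations, and base your conclusion on those paired differences.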